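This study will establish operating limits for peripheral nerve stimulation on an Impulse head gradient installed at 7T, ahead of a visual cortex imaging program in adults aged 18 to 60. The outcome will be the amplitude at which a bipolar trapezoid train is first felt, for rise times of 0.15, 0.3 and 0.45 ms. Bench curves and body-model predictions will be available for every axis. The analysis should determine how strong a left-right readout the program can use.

The left-right limit will rest solely on in-scanner data. For this coil, bench curves and models both overstate that threshold, for reasons still unresolved, and we expect roughly three fifths of the bench value at 0.3 ms.

Participants will span the program's ages and lie at deepest insertion in its RF coil. Axial offset will be the glabella-to-isocenter distance on localizer images. Amplitude will rise by 20 mT/m until sensation is reported, followed by refinement at 2 mT/m.

For each rise time, we will fit logit(p) = b0 + b1 × amplitude + b2 × age + b3 × offset, where p is the probability that a person's threshold has been reached. Participants who feel nothing at the hardware maximum will remain as unstimulated observations, because excluding them would bias thresholds downward.

Since the median stimulates half of people, the limit will be the amplitude giving our chosen lower probability at age 18 and the deepest position. If it prevents the required readout, we will adopt a position 2 cm footward, gaining about 40 mT/m at some cost to lower-brain resolution.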